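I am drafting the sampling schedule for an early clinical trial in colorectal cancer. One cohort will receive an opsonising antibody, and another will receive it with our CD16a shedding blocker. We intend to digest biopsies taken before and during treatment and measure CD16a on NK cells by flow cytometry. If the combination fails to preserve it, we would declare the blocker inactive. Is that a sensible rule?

That rule could discard an active drug. In Fcγ receptor-humanised mice with subcutaneous tumours, a blocker can preserve CD16a on blood NK cells while the combination lowers it in the tumour and still inhibits growth. That fall is not established in human tumours, so treat it as a risk to design around.

Draw blood with every biopsy, and keep the antibody-only cohort. Using a CD16 clone that does not compete with your drug, measure the percentage of positive NK cells in both tissues. First establish whether the opsonising antibody alone lowers the blood value from baseline. If it does, test whether the combination prevents the drop. If it does not, there is nothing to rescue, and this test cannot judge the blocker.

Before relying on biopsy values, put blood aliquots through your digestion with and without an ADAM17 inhibitor. Fix the processing if it lowers CD16a or erases rescue.

Rewrite the rule so that blood rescue counts as systemic activity, without claiming proof of blocked cleavage, and low biopsy staining alone cannot end development.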